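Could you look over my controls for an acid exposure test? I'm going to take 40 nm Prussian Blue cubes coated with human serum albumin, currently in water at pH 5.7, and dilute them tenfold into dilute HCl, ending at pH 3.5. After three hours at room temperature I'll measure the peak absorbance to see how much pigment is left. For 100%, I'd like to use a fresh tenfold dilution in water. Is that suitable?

Yes, your water control is suitable. It would cause trouble if you were going up to pH 7.4 in phosphate, where a reversible acid-base shift takes about a fifth off the peak almost instantly and passes for damage. You are going down from 5.7 to 3.5, which leaves both the position and the height of these particles' band unchanged.

Prepare the matched dilutions, blank each against its own solvent, and measure at the maximum near 710 nm. Report 100 × A(acid, 3 h) / A(fresh water dilution), as you intended.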